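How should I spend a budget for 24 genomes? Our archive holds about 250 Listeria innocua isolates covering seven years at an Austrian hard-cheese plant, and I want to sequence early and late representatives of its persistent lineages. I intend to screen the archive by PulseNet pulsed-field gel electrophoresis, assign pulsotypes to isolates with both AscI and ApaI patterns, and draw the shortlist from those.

Draw the shortlist from every isolate with a good AscI pattern. Among Austrian dairy L. innocua, ST1597 and most ST603 give no usable ApaI pattern under this protocol, and they include abundant types that recur for years. Where they dominate, requiring both patterns can remove around three quarters of an archive, and your genomes would miss the lineages you most want.

1. Digest with 50 U of enzyme for 4 h, at 37 °C for AscI and 30 °C for ApaI. Workable gel conditions are 1% agarose in 0.5 × TBE, run for 22.5 h at 6 V/cm and 14 °C, with 4–40 s pulses and a 120° angle.

2. Tabulate ApaI failures by AscI type and by run. If the failure belongs to the strains, as seems likely, it will follow particular types across runs.

3. Make fresh, well-washed plugs of a few failing isolates. Digest them with each enzyme beside a control that ApaI is known to cut. If the control fails, correct the procedure and repeat. If your isolates now cut, use both enzymes with fresh plugs.

4. If only those isolates fail ApaI again, make AscI typing of the collection your first attempt. Record "ApaI non-typeable" beside their patterns. Do not pool them into one lineage, because different sequence types share the failure.

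5. Cluster by Dice similarity and UPGMA with 1.5% position tolerance, treating only indistinguishable patterns as identical. Use two-enzyme pulsotypes where both enzymes work. Multilocus sequence typing can support the groups, although it resolves fewer types than AscI.

6. List the persistent types, for example those recurring over at least six months, remembering that reintroduction also produces recurrence. Make the list with and without the ApaI failures to see what exclusion would hide.

Spend your 24 genomes on early and late isolates of the longest-recurring types on the inclusive list.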